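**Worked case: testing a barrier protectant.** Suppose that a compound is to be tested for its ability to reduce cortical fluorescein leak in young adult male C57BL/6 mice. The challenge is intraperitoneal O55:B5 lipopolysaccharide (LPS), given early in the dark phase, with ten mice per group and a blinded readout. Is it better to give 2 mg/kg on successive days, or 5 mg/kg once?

A protection experiment needs an injury large enough to shrink, in subjects that all reach the measurement. When one insult is made stronger to meet the first requirement, it may break the second. The most affected subjects drop out, and the remainder no longer represent their group.

A single 5 mg/kg injection can cause deaths as well as leak. If the sickest unprotected mice are also the leakiest, their loss makes that group look healthier, and a useful compound could be dismissed. Retreating to 3 mg/kg may leave almost no leak to prevent.

Since there may be no satisfactory single dose, choose the smaller, repeated one, which can produce dependable leak with very few deaths. This is an empirical finding with no established explanation. Inject 2 mg/kg one hour after lights-off on two consecutive days, and assay fluorescein uptake 24 hours after the second injection. Not every laboratory obtains the same result, so before introducing the compound, verify in a small cohort that the mice survive and that their uptake clearly exceeds that of vehicle controls.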